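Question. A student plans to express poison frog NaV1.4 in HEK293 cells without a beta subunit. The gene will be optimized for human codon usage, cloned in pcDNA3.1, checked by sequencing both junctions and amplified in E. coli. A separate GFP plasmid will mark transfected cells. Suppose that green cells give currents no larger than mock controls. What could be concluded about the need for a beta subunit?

Model answer. The inference assumes that DNA comes out of a living host as it went in. Yet growth favours any variant that is cheaper to carry, and internal losses leave the ends looking correct.

Here the host is E. coli, in which this gene rearranges despite standard optimization, probably because that procedure leaves or creates sequences that bacteria tolerate poorly. Neither the junctions nor GFP vouch for the middle of the gene. A broken plasmid could therefore be mistaken for a subunit requirement, and no conclusion follows yet.

The student should digest and fully sequence the transfected preparation. If independent clones are rearranged, the known remedy for this channel is resynthesis for maximum nucleotide divergence from the native gene, with the protein unchanged. That means choosing the most dissimilar synonymous codons, removing new repeats and promoter-like motifs, and disabling the supplier's optimizer. The subunit comparison should then use fully sequenced DNA from a clone that regrows intact.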